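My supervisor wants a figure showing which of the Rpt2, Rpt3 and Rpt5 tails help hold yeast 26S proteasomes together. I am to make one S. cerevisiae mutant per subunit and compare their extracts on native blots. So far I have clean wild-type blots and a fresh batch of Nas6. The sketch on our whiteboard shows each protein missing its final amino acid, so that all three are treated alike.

Equal cuts will not give me equal loss of function. With one residue missing, Rpt3 and Rpt5 proteasomes become sensitive to Nas6 while Rpt2 proteasomes appear unaffected. My figure would suggest that two tails matter when all three do.

I will keep the panel uniform by taking the entire HbYX motif, three residues, off each subunit. None of these single-subunit deletions is lethal, and each leaves a workable amount of 26S.

Every extract, including wild type, gets 1 mM ATP and 5 mM magnesium chloride, followed by Nas6 at 0, 0.1 or 1 µM. After probing native blots for core and regulatory particles, I will count a strain as sensitive if its doubly capped band fades and its free regulatory band strengthens relative to no addition.

Rpt2 should be the faintest responder, so I will leave lanes for doses up to 10 µM, with wild type alongside. Its lower ranking has only qualitative support. I will see whether my own blots reproduce it before putting it in the legend.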